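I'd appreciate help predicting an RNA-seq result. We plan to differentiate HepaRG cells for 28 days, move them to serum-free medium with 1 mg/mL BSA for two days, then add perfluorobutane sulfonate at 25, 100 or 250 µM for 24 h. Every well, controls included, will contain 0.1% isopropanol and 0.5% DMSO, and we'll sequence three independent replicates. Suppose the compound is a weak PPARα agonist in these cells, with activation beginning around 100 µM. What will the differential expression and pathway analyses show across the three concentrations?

Differentiated HepaRG cells have functional PPARα, and 24 hours is enough for its targets to respond. The solvents are matched across wells, so their effects should largely cancel. Albumin could bind some compound, but 1 mg/mL is only about 15 µM, and this short-chain sulfonate binds fairly weakly, so most should remain free at the upper doses. The main limit is that a weak agonist gives small changes, which three replicates will detect only in the most responsive genes.

At 25 µM, expect few or no differentially expressed genes and no convincing pathway signal. At 100 µM, expect small increases in sensitive targets such as PDK4, PLIN2, ANGPTL4, HMGCS2 and CPT1A. Some will miss significance, although ranked gene-set analysis may already detect their coordinated shift. At 250 µM, expect the clearest response, with a still modest, mostly upregulated set of genes, and with PPARα signalling, fatty acid oxidation and related lipid metabolism leading the enriched pathways.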